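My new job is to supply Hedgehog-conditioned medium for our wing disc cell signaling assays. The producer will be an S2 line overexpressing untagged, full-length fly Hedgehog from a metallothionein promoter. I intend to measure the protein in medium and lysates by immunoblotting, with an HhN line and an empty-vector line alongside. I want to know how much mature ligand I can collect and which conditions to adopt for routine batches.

I will add cholesterol concentrate to all three lines at one dose and keep it there for the whole of expression. Hedgehog needs cholesterol to cleave itself into the mature ligand. For the overexpressed luciferase fusion in S2 cells, plain medium limits that reaction, and the concentrate improves both processing and secretion without improving secretion of HhN fusions. The benefit has not been established for untagged protein, but the supplement costs little compared with a weak batch.

My starting medium will be complete Schneider's with 4 µL of Gibco 250× concentrate per mL. After five days of growth in it, I will move the cells into fresh medium with the same 1× cholesterol plus 100 µM copper sulfate. I will harvest 36 hours later, spin the medium clear and save the cell pellets.

The HhN and empty-vector cultures need identical treatment so that I can compare the preparations. That also means the wing disc cells will receive the same additives from each one.

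Next I will blot media and lysates with an antibody against the N-terminal domain, which sees both precursor and mature ligand. Without a tag, the mature band should be near 20 kDa, well below the precursor. Some precursor may survive supplementation, so I will use unsaturated lysate bands to calculate f = processed/(processed + precursor). Total cellular Hedgehog would overstate how much finished ligand the cells hold. The mature band in equal volumes of medium will tell me the relative harvest.

Alongside the first batch, I will set up small full-length cultures at 0, 0.5×, 1× and 2×, meaning 0, 2, 4 and 8 µL of stock per mL, and record f and viability. The lowest dose that puts f on its plateau with healthy cells will become the routine dose for all three lines.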